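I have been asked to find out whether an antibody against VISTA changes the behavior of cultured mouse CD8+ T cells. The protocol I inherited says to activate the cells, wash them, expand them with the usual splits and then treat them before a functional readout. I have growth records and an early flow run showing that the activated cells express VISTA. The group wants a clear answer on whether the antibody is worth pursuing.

I first need the target to be there on treatment day, and that early stain cannot guarantee it. Usual splits mean 0.5–1 × 10⁶ cells/mL, which is three to six times too sparse. Under about 3 × 10⁶/mL, surface VISTA is gone within a day, whereas crowded cells hold it for three days or more. If I followed the protocol, I could discard a working antibody and blame the missing protein on activation, even though activated cells can express it for over two weeks.

My main rule will be to count before adding medium after every wash or split. Live cells divided by 3 × 10⁶ gives the most milliliters I can use. For 24 million cells, that means 8 mL.

I should verify that number here, since it comes from just one lab. I will try 0.5, 1, 2, 3 and 5 × 10⁶/mL in my assay vessel, staining against an isotype before reseeding, a day later and at the planned finish. I will take the lowest density at which staining and viability both hold up.

I will use 96-well plates, where the effect is known to apply, and begin with 200 µL containing 6 × 10⁵ cells. Nobody knows whether contact or something soluble is responsible, so any larger vessel should also match cells per area. Concentration times volume divided by growth area comes to about 2 × 10⁶/cm² for my flat-bottom wells.

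These cultures will be hungry. I will watch their color and viability and swap part of the medium without increasing the volume. My volume, scaling and feeding choices are educated guesses that may need adjusting.

Treatment and control wells will stay equally dense throughout the assay. If the readout demands fewer cells, I will dilute at the last moment and keep it brief, because hours can matter.

Finally, I will stain spare untreated wells, as the test antibody could mask detection. I will only believe a lack of effect if those wells show VISTA.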